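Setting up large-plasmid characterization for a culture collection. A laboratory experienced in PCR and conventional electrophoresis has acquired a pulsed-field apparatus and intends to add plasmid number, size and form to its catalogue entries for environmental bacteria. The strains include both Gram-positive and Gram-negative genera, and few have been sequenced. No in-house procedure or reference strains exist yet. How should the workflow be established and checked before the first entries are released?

Start with S1-PFGE on sequenced references covering both Gram types, with circular, linear and plasmid-free examples. Use XbaI-digested Salmonella Braenderup H9812 as the size standard.

Optimize plug lysis by genus, adding lysozyme before proteinase K for Gram-positives, and titrate S1. Run untreated and treated slices together in 1% agarose and 0.5× TBE at 14 °C and 6 V/cm, ramping 5 to 60 seconds over 20 hours. Add conventional gels for small plasmids.

Bands appearing only after S1 suggest circles. A band in both lanes may be linear or circular, and can hide a similarly sized circle that leaves the well only after S1. Confirm number by long reads or replicon-specific probes, blotting the wells too. Confirm form with one cut far from any putative ends: circles give one full-length fragment, linear plasmids two shorter ones.

Before release, require correct blinded reference results and agreement between two independent cultures, with sizes within about 10%. Report minimum plasmid counts, the size range examined, and unconfirmed forms as provisional.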